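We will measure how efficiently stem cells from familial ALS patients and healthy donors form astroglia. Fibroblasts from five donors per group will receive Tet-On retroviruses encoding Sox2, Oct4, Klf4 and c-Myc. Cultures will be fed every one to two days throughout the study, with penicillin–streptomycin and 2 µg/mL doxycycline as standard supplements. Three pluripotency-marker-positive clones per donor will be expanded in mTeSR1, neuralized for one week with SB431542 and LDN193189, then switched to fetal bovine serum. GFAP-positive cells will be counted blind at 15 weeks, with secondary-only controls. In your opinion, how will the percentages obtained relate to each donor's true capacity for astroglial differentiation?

Let's follow a fibroblast through to the count. It integrates four genes that doxycycline switches on, and becomes a pluripotent colony. Normally we would now withdraw doxycycline, but here it is replenished throughout at a fully inducing 2 µg/mL. Our clones can therefore pass the marker check while still depending on the transgenes.

Next, SB431542 and LDN193189 push the cell towards neural fate while induced Oct4, Klf4 and c-Myc oppose that exit. In serum, it may remain immature, keep dividing, take another fate or die. Dividing GFAP-negative cells then swell our denominator at 15 weeks.

Could retroviral silencing rescue us? In some clones it may, but it is often incomplete and varies with integration site, and even a small expressing population can overgrow over 15 weeks. Blind counting cannot correct that.

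We should expect percentages that mostly underestimate capacity and vary with each clone's silencing, potentially hiding or creating an ALS difference. We should withdraw doxycycline once colonies are established, keep clones that remain pluripotent for several passages without it, confirm shutdown by transgene-specific RT-qPCR, and differentiate in doxycycline-free medium with tetracycline-free serum.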